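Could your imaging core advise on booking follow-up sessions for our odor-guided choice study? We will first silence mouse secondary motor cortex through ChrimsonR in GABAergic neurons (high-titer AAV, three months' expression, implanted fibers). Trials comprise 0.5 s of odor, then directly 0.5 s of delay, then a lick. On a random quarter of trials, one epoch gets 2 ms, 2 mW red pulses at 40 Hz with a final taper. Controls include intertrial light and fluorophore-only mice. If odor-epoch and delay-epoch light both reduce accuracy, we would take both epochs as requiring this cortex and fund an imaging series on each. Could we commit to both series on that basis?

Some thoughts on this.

The usual reading is that each deficit belongs to the epoch that was lit. ChrimsonR normally closes within tens of milliseconds, and the taper should soften rebound. Cortex should then be working again early in the delay.

Could both deficits appear even if the odor epoch needs no motor cortex? Yes, if suppression outlasts the light. The delay follows immediately and lasts only 0.5 s. A few hundred milliseconds of carryover would turn odor silencing into delay silencing.

Is that plausible here? I think so. High titer and three months of expression should load the interneurons with opsin. Even a small fraction of channels still open could then keep them firing. Pulses come every 25 ms, so current may barely fall between them. Strong interneuron drive can also recruit slow GABA-B inhibition, which lasts hundreds of milliseconds. A taper helps less if its dimmer pulses still drive the cells hard.

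Do the controls exclude this? Fluorophore-only mice address heating and seeing the red light, so I set those aside. But they have no opsin and cannot reveal lingering inhibition. Intertrial light argues against very long effects. Unless it ends just before the odor, though, cortex has time to recover unnoticed. Nothing listed measures the recovery itself.

Are both results equally exposed? No. Odor light could spill across the whole delay. Delay light could spill into licking, but that concern is smaller if mice lick promptly and simply choose wrongly.

I would not commit to both series on that basis. I cannot say carryover will occur, but it is a substantial risk with this preparation. Book the delay series first, provided licking is intact. Before funding the odor series, record spiking in a few mice at the same titer, expression time and light settings. Fund it if the odor deficit holds with light that lets firing recover by the start of the delay.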